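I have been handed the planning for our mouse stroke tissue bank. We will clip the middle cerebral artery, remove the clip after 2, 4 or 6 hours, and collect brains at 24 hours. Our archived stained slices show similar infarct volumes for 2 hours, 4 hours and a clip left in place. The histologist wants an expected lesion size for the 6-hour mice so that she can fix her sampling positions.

My first thought is to give her the permanent volume. But our flat curve only tells me that reflow has stopped saving tissue. Harm from reflow could begin later, so permanent occlusion is no upper limit.

In spontaneously hypertensive rats, I would plan on about 1.5 times the permanent volume for 6-hour release, even with a plateau at 2 to 4 hours. I cannot transfer that factor to mice. Its support is thin and laboratories disagree, so I need a pilot.

I will run 6-hour and permanent mice together, match anesthesia and feeding, check glucose before unclipping, and watch the artery refill. All brains will be collected 24 hours after clipping. For each slice, I will subtract surviving ipsilateral area from contralateral area, multiply by thickness, and then sum the slices. I will record swelling separately, since some edema may escape that correction.

If the late lesions are larger, I will examine swelling and shams before doubting the surgery. Her sampling positions must wait, because tissue we assume is spared could be infarcted.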